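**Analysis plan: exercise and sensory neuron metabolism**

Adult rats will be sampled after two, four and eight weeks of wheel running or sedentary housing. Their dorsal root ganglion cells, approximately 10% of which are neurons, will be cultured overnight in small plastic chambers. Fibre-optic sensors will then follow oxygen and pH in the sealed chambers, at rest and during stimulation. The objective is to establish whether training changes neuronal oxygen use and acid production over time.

Apportioning acid production by cell numbers, or by assumed glial glycolysis, could greatly overstate the non-neuronal contribution and prompt needless purification. Neurons can dominate both signals, probably owing to their size. Because support for this is narrow, we will measure the contribution in each group.

**Attribution.** Companion chambers will be washed repeatedly soon after seeding, dislodging the loosely attached neurons from the uncoated plastic. They will be recorded alongside unwashed chambers the next day. NeuN and DAPI staining must show neuronal depletion with ample other cells retained.

**Calculation.** For each sensor and condition, we will divide the background-corrected washed rate by that chamber's non-neuronal count. Multiplying by the unwashed chamber's non-neuronal count, then dividing by its corrected rate, gives the non-neuronal share.

**Decision.** Cultures will remain unpurified if this share cannot plausibly account for the training effect. Failing that, we will enrich neurons or report whole-culture values.

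**Comparison.** Runners and controls will be prepared and analyzed in pairs, using rates per nucleus. Neuronal proportions must be similar at every timepoint, since a drop from 10% to 8% could alone lower rates by about 20%.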